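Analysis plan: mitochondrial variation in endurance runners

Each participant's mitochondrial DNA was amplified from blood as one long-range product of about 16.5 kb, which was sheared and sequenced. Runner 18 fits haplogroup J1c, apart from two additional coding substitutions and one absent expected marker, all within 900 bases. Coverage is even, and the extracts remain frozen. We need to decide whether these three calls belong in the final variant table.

The usual check is to repeat the unusual region and accept whatever reproduces, and its flaw is that the rest of the genome goes untested. That matters in assemblies joined from separate PCRs, where the unusual fragment may be the only one from the intended person. Both sides of such a conflict need fresh amplification from the original DNA.

Runner 18's sequence, however, comes from one product. There were no separate fragments to exchange, so we will use the ordinary local check.

We will inspect base quality, alignment and support from both strands at the three positions. We will also look for the same calls in unrelated runners, which could indicate a sequencing artifact. We will then amplify the region from the stored extract and sequence it in both directions.

Calls that reproduce cleanly will enter the table as private changes on a J1c background, with the absent marker recorded as a probable reversion. Mixed or discordant calls will be withheld pending review. No other region is scheduled for repetition.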